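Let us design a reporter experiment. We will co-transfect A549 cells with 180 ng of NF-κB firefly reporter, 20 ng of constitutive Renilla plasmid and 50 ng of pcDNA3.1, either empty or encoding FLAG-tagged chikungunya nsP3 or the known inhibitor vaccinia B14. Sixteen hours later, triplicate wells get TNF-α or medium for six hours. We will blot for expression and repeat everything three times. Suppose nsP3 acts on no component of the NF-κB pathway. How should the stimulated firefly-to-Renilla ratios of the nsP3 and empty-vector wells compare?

We might wonder whether simply making a foreign protein could burden the cells and imitate inhibition. To do so, it would have to reduce firefly output more than Renilla output. We are using only 50 ng of expression plasmid, with total DNA matched, and any modest loss of translation or viability should affect both luciferases and largely cancel in the ratio. Chikungunya's host transcriptional shutoff is also chiefly the work of nsP2, which is absent here. We therefore expect TNF-α to raise the ratio well above the medium controls, with B14 clearly blunting that rise. The stimulated nsP3 and empty-vector ratios should be about the same, within experimental variation.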